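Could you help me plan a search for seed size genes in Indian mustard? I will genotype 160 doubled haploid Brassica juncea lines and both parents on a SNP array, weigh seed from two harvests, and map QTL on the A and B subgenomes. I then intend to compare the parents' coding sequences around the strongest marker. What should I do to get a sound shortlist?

First make sure both parents carry those genes. At one oilseed rape locus, a SNP segregates cleanly although a duplicated homoeologue has replaced its segment in one parent. That is worth checking for in mustard.

Search your unfiltered calls for adjacent markers failing together in one parent and roughly half the lines. Score any such block as present or absent, and compare seed weights. One workable confirmation is parental read depth, near zero there and doubled over the homoeologue, followed by junction sequencing. If both agree, shortlist the lost and the duplicated genes.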